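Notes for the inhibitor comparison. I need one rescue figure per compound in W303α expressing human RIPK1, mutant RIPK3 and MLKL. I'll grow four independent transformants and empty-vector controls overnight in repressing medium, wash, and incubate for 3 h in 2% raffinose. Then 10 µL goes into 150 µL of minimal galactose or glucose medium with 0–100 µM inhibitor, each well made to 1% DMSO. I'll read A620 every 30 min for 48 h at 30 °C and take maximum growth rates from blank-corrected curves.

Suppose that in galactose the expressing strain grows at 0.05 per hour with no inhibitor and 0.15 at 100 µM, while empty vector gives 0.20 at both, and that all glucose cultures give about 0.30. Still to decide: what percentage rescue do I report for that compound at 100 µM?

Let's put the three galactose rates on the board: 0.05 per hour for the untreated expressing strain, 0.15 with inhibitor, and 0.20 for empty vector. Rescue is the share of the expression-induced deficit that we recover, so we first need the right ceiling. The glucose rate of 0.30 includes the benefit of a better carbon source, which no inhibitor should be expected to supply. Our ceiling is therefore 0.20.

Could the DMSO be slowing growth and distorting this? At 1% it usually has only a small effect on yeast, and every well contains the same amount, including the zero-inhibitor wells. Any cost is already built into all three rates. It would have to act very differently with and without the compound to matter, and we have no sign of that.

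Could the compound itself change growth generally? Empty vector stays at 0.20 at 100 µM, and the glucose cultures stay at about 0.30, so we have no general toxicity or stimulation to correct for.

That leaves us with a deficit of 0.20 − 0.05 = 0.15 per hour, of which we recover 0.15 − 0.05 = 0.10. We report 100 × 0.10/0.15, or about 67% rescue of maximum growth rate at 100 µM, relative to vehicle-matched empty vector in galactose. The 75% from 0.15/0.20 is relative growth, which also counts growth the strain had without treatment. We can apply the same rescue formula to each transformant and compound, and give the mean and spread.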